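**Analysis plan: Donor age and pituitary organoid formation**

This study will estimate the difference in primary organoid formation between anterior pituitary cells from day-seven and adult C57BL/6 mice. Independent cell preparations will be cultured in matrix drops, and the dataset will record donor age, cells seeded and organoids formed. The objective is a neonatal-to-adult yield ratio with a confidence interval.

**Conditions.** At least three preparations per age will each be divided between complete adult medium and reduced medium. Complete medium alone would understate the ratio, as it suppresses neonatal formation while leaving adult formation without detectable change. Reduced medium will comprise supplemented serum-free base, RSPO1 (200 ng/ml), EGF (50 ng/ml), SB202190 (10 µM) and cholera toxin (100 ng/ml).

**Outcomes.** Identically seeded drops will be scored on one culture day, before passage. Counts will be divided by total cells seeded and, separately, by SOX2-positive cells seeded, as measured in each suspension. Intervals will treat the preparation as the replicate.

**Can the reduced medium be relied on?** For raising neonatal primary yield in this strain and at this age, yes, the effect is known. It does not guarantee that each age reaches its maximum. The recipe is optimized for neonates, and whether another would lift adult yield and narrow the gap remains open.

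**Reporting.** Every ratio will name its medium. The reduced-medium ratio will be the primary result, and the complete-medium ratio will be secondary.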